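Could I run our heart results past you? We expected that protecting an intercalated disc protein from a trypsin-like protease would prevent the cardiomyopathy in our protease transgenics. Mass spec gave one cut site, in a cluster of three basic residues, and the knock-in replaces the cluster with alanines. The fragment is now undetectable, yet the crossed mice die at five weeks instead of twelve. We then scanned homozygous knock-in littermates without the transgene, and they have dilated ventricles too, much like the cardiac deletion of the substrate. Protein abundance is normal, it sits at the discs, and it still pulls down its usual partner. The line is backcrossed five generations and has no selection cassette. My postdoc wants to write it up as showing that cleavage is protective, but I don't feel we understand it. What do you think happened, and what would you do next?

Most likely replacing the whole cluster disabled the protein, since the knock-in alone resembles the deletion. That makes it unsuitable for testing rescue. The alanines may disturb local structure or binding to another partner or membrane lipids, which your checks would miss. Earlier death could reflect that defect plus the protease cutting other targets. Less likely, normal processing there is essential.

I'd hold the paper and check function and the fragment in wild-type and protease knockout hearts. Healthy hearts lacking it would argue strongly against protective cleavage, while similar dilation would support your postdoc. If it persists, consider another protease.

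Next, change only the residue just before the cut to glutamine, which removes one charge but keeps similar bulk. Substitutions beside the cluster are a fallback, and comparing wild-type and mutant interactomes and lipid binding may guide them. Screen for both resistance and rescue of substrate-deficient cardiomyocytes before making another mouse. Cells can hide defects and residual cutting, so compare that mouse with both knockouts and measure cleavage with the transgene present. If none works, try your heterozygotes with the transgene, provided their baseline scans are normal, since partial protection might delay disease.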